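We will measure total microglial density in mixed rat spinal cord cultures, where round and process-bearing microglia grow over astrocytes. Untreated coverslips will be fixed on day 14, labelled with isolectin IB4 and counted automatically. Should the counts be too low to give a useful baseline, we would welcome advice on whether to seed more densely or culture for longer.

Before either, consider that a single label is being asked to find unlike forms. Any form that it recognises poorly drops out of the total. RNA–DNA structures called R-loops are similarly undercounted when defined by enzyme digestion, since some resist, probably through stable folding. Your process-bearing cells may likewise be present but unscored, and you would be changing a perfectly good culture.

In mixed cortical cultures, IB4 can show round microglia brightly and lose ramified ones in the background. I suspect the same of spinal cord. Add anti-Iba1, starting at 1:800 overnight, score the lectin channel first, and then see what fraction of each shape it found. Take totals from Iba1, and unless the stains agree, use IB4 only for round cells.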